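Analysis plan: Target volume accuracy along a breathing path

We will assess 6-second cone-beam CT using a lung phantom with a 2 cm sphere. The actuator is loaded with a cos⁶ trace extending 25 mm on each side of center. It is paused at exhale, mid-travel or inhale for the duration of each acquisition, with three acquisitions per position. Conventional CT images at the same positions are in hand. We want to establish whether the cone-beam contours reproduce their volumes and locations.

The expected volume at every position is the ordinary sphere volume, πd³/6, or 4.2 cc.

A fast scan can lose most of a motion envelope when the target moves during acquisition. For a sphere of this size on a cos⁶ trace, that happens at amplitudes of 15 mm and above, where little except the exhale position is seen from enough angles. Our actuator is paused throughout each scan, so every projection sees the sphere in the same place. The loaded amplitude therefore has no bearing on the volume, and a direct comparison is appropriate.

We will segment both image sets at −600 HU and edit artifacts using one lung window. We will register each pair on the phantom body, so that any error in target position remains visible. For each position, we will report the volume difference, centroid displacement and Dice overlap, giving the mean and range across repeats.

No motion correction will be applied. Discrepancies will be investigated as ordinary segmentation, registration or positioning errors, and conclusions will cover stationary targets only.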